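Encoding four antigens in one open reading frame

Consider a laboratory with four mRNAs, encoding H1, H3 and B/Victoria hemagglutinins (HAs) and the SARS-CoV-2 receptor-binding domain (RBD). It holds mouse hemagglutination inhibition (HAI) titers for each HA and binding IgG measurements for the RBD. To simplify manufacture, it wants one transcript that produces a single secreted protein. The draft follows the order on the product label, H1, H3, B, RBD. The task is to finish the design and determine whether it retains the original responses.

The most consequential change is to move B HA to the front. A domain upstream of B HA can reduce HAI against B, and sometimes against its neighbor. Foldon trimerization domains on both sides do not reliably prevent this, even with long linkers. B HA may need a free, correctly processed N-terminus, although that explanation is untested.

1. Arrange the chain as signal peptide, B, H3, H1, RBD. Influenza A HAs remain immunogenic downstream, and additional antigens belong at the C-terminus. If two B HAs are required, let each lead its own chain with an influenza A partner.
2. Use whole HA ectodomains, and place a foldon flanked by glycine-rich linkers between antigens. Three foldons in one chain are workable.
3. Default to a long linker, such as 37 residues, after each foldon. Its advantage over a short one is uncertain, and secreted and membrane-bound two-HA fusions behave similarly. Both choices are secondary to order.
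4. Confirm that transfected cells secrete the full-length protein.
5. Immunize mice in parallel with the fusion and the separately encoded antigens. Measure RBD-binding IgG and HAI against every strain, because losses can occur away from an altered junction.
6. For each strain, subtract the control's mean log2 titer from the fusion's to obtain d. The geometric mean titer ratio is 2^d, so d = −1 means half the control titer. Transform the confidence limits of d in the same way and report them.
7. If fusion weakens a response, supply the affected antigen as a second, co-formulated mRNA. The ordering rule does not apply between separately encoded antigens. When adding an unfamiliar antigen, compare both terminal positions if resources allow.

This default rests on limited mouse evidence with one B/Victoria strain. It predicts the direction of the effect but no particular fold change, and it is untested for isolated HA heads, other scaffolds and people.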